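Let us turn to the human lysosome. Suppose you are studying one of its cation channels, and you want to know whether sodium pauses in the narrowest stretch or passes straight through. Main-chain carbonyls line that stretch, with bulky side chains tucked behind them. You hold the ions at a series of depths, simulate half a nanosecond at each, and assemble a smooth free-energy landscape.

Now look behind the wall. Those side chains never meet sodium, but turning one can tilt a carbonyl that does. If it turns only occasionally, half a nanosecond cannot average over it, and a real resting place may vanish from your landscape.

Whether that happens here is something you check by plotting the torsions in every window. When you find a sluggish one, restrain it in each rotamer and calculate a separate landscape for each. Then reverse the experiment: fix each ion occupancy and calculate the free energy along the torsion. The preferences should be mutual.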